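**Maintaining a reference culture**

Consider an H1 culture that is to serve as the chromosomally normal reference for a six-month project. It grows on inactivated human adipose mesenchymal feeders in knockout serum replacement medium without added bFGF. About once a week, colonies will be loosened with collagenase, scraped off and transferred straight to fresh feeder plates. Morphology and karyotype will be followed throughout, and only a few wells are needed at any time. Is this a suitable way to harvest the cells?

Clump passaging suits this purpose well. Scraped collagenase clumps are at a disadvantage when cultures of this kind are frozen, since they give fewer colonies after thawing than Accutase single cells do. Here the cells move directly from one plate to the next. With no freezing step, there is no post-thaw yield to lose.

What matters most for a reference culture is genetic stability. Repeated dissociation to single cells is linked to the selection of abnormal clones, and six months of weekly splits would offer many opportunities for it. The conventional procedure therefore applies.

1. Prepare plates of inactivated feeders in advance, so that the layer has attached by the time it is needed.
2. Inspect the culture and remove differentiated regions. Split before neighbouring colonies merge.
3. Incubate with collagenase according to the supplier's directions, until the colony edges begin to lift.
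4. Replace the enzyme with medium and gently scrape the colonies free.
5. Collect the fragments by settling or gentle centrifugation, and wash them.
6. Pipette only enough to make small clumps, stopping well short of a single-cell suspension.
7. Distribute the clumps over the new feeders at the line's usual split ratio, and continue feeding with its accustomed medium.
8. Record the passage number, and test karyotype and pluripotency markers at the outset and at regular intervals.

The last step is needed because clump passaging does not rule out chromosomal change, and an abnormal culture can look healthy under the microscope. If an abnormal clone appears, replace the culture with verified material from an earlier passage.

The project needs only a few wells, so it has little to gain from a harvest chosen to maximise colony numbers. Maintain the reference line as collagenase clumps for the whole six months.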